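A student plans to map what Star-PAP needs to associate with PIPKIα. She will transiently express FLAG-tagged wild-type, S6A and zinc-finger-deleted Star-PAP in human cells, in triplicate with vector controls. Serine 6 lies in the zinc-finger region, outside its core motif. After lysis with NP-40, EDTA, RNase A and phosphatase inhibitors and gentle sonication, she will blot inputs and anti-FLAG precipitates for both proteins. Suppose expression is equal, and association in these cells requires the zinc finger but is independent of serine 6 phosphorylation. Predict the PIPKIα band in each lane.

My first question is whether S6A could damage the neighbouring zinc finger and lose binding for a reason unrelated to phosphate. It would have to substantially destabilise the fold or remove an essential contact. Serine 6 lies outside the core motif, supplies none of its zinc ligands, and is being replaced by a similarly small residue, so I think that is unlikely.

I also wonder whether EDTA could strip the zinc and erase even wild-type binding. That would require extensive metal loss during the precipitation. A folded finger holds zinc tightly, and ordinary cold lysis with around millimolar EDTA commonly preserves such complexes. I would revisit the buffer only if the wild-type pull-down failed.

I therefore expect a similar PIPKIα band in all four inputs. In the anti-FLAG precipitates, I expect no band beyond background for vector, a clear band for wild type, a band of about wild-type strength for S6A, and an absent or near-background band for the zinc-finger deletion. The FLAG blot should show comparable recovery of all three Star-PAP proteins, with the deletion running slightly smaller and nothing in the vector lane.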